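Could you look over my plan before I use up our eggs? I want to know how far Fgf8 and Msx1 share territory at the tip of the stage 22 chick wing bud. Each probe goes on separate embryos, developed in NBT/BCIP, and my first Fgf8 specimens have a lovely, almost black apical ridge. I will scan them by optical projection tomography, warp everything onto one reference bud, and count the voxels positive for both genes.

Change the Fgf8 detection first. That black precipitate blocks the autofluorescence that records anatomy, so the ridge disappears just where you need it for landmarks. You might expect landmarks placed beneath it to push the signal outward and leave a gap. In practice, ridge signal maps into the mesenchyme, where you would count it as shared with Msx1. Poor landmarks and limited resolution probably both contribute.

1. Detect Fgf8 with a peroxidase-linked antibody and fluorescent tyramide amplification. Leave glutaraldehyde out of these embryos to limit background.
2. Scan a trial series of Msx1 development times. Choose one that shows the pattern without making holes in the autofluorescence.
3. Fix unstained stage 22 reference embryos in 4% paraformaldehyde with 0.2% glutaraldehyde to brighten their anatomy.
4. Put landmarks on the ridge, at the junction with the flank and at proportional distances along the axes. Fit a thin-plate spline to the anatomy, inspect it against the reference, and then apply that warp to the signal.
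5. Map about four or more embryos per gene and take the median at each voxel for a conservative domain. The mean shows fuller extent but favours dark specimens. Neither corrects an error they all share.
6. Map a strictly mesenchymal marker that abuts the ridge. Its overlap with Fgf8 estimates your error, for which there is no established figure. Treat any Msx1 overlap of similar depth as unresolved.

Fluorescence can reduce the false overlap, although the evidence is only qualitative, and even then the warp cannot reliably separate touching layers. A gene can also truly occupy both, so confirm shared territory in unwarped scans, sections or a double-labelled embryo.

Keep your black specimens for broad position only. Finally, NBT/BCIP compresses high expression, so describe gradients within each bud and avoid comparing absolute levels between buds.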